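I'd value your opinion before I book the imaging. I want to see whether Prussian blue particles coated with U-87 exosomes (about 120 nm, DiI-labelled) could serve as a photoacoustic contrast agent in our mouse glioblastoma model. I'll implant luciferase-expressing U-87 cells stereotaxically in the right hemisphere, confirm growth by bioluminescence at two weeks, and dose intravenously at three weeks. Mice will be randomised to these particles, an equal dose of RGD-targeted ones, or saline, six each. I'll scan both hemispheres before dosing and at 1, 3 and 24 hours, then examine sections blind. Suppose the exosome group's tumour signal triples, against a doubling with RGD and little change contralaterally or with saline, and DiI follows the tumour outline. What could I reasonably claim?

My first thought is whether the needle injury could be letting particles in. Three weeks should largely heal that, though, and residual leakage would follow the track, whereas your DiI follows the tumour outline. The RGD mice had the same surgery, too. U-87 vessels are themselves leaky, so some entry is probably passive, but that still gives useful tumour contrast. The baseline scans, saline group and opposite hemisphere tie the rise to particles in the tumour.

I'd book the imaging. You could claim that the exosome-coated particles accumulate in these tumours after intravenous dosing and provide roughly threefold photoacoustic enhancement, exceeding the RGD particles if that gap holds statistically.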